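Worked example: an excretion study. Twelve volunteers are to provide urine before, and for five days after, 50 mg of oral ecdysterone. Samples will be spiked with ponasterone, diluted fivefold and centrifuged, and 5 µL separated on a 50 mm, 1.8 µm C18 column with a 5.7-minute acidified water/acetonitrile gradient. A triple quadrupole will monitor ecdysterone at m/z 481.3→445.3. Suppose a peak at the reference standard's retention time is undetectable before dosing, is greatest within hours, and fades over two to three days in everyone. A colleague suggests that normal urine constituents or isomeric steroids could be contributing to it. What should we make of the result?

Let's ask what an interfering compound would have to do. The suggestion is reasonable, because 481.3→445.3 is the loss of two waters, which is not very selective, and a short gradient may leave isomers unresolved. But each volunteer supplies their own blank, and we see nothing before dosing. A normal urine constituent would have to appear just after the dose in all twelve people, then fade over two to three days. A daily rhythm or changing hydration would give us recurring peaks, and diet would hardly synchronise everyone this way.

We could also imagine an isomer that arrives with the dose or is formed from it, which the pre-dose samples cannot exclude. It would have to co-elute and be abundant relative to the parent to change our reading. Ecdysterone is polar enough to be excreted unchanged, while its deoxy metabolites have a different mass, so we have little reason to expect that.

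We should read the peak as ingested ecdysterone, absorbed and excreted in urine over two to three days. Background interference is at most a minor contribution. A qualifier ion ratio would strengthen formal identification, but the excretion result stands.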